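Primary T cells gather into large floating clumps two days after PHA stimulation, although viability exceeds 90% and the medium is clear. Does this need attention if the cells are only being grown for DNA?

No, this is what a good PHA response looks like. PHA agglutinates cells directly, and activated T cells also stick to each other through LFA-1, so large floating clumps are expected on day two. With clear medium and viability above 90%, you can carry on, and the clumping will not affect the DNA.

If you want to expand them, add IL-2 at about 50 to 100 IU/mL now or on day three, unless it is already present. Keep the cells at roughly 0.5 to 1 million per mL, feeding or splitting every two to three days, or sooner if the medium turns yellow. They need no further PHA, and the clumps usually loosen as activation subsides. Pipette gently just before counting, since aggregates make counts unreliable.

Harvest whenever you have enough, typically on days seven to ten. A million cells contain about 6 micrograms of DNA, so 2 to 5 million suit most purposes and fit a standard spin column. Spin at 300 g for five minutes, wash once in PBS and resuspend completely before adding lysis buffer, because a compact pellet lyses poorly. Freeze a spare dry pellet at minus 80°C so that a failed extraction doesn't cost you another culture.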